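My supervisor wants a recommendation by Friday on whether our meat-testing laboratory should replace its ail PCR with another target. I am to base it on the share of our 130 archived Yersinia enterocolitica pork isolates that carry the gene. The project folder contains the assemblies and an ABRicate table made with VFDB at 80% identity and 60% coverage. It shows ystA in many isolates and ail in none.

Most people would count the hits and retire the PCR. But that screen can miss ail in every Y. enterocolitica carrier while finding other genes, and ystA suggests it has here. I could end up discarding a good assay.

I will first run a known Y. enterocolitica carrier at identical settings, since a Y. pseudotuberculosis control could pass misleadingly. A blank would invalidate the zero. Then I will annotate the assemblies, confirm candidates against this species' own ail, and base Friday's recommendation on that count.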